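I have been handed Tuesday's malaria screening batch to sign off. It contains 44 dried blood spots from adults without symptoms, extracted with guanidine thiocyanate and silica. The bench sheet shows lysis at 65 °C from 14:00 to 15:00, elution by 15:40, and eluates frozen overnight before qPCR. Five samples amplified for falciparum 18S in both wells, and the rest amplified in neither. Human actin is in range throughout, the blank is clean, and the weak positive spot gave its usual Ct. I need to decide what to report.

The word "overnight" makes me check where the DNA spent the night. If spots sit in guanidine thiocyanate at 65 °C until morning, sparse parasite DNA can become undetectable while actin improves. In that case I would not trust a run of negatives on the strength of the human control.

These spots were lysed for one hour and purified straight away. The wait came afterwards, as clean DNA in a freezer, which is ordinary storage. The prolonged hot lysis never happened, and the weak positive behaved as it should. I have no reason to re-extract or to compare incubation times.

I will do the normal review. I will inspect the amplification curves, check that the duplicates agree, and match the well positions to the sample identifiers. If those are in order, I will report five samples as P. falciparum DNA detected and 39 as not detected, stating the assay's detection limit as usual. Then I will enter the control values in the log and sign off the batch.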